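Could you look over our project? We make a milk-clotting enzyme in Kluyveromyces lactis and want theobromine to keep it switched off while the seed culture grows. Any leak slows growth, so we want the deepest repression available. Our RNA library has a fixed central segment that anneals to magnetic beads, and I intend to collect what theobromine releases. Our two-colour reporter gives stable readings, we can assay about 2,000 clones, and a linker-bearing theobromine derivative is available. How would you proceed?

I would keep your Capture-SELEX, add an independent column selection, and reserve most of your assays for the latter. Your beads should deliver switches readily, but they lose aptamers that fold the central segment into their own structure. The least leaky switch could be one of those.

1. Confirm that the linker leaves the likely binding groups exposed, prepare the resin, and split the library. If coupling hides those groups, use capture alone.
2. Give the capture half about seven rounds with five-minute elutions at roughly 100 µM theobromine. Finish after two rounds of clearly rising elution.
3. Give the column half about ten rounds of preclearing on blank resin, binding, washing with twelve column volumes and eluting at roughly 500 µM. Increase washing after enrichment begins, and counter-select if background retention rises. Save each round, as weaker eluents can deplete useful switches.
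4. Guided by the enrichment curves, insert approximately capture rounds five and seven and column rounds six, eight and ten into the reporter's 5′ UTR. Sort for expression in plain medium.
5. Assay about 100 clones from each pool. With R as reporter divided by constitutive fluorescence, regulation is R without theobromine divided by R with it.
6. Once capture sequences recur, put the other 1,500 assays into late column pools, even if nearly everything there is inert. Columns do not select for switching, so you are hunting exceptions. By the 3/f rule, that number gives a 95% chance of sampling a hit present at one in 500.
7. Retransform exceptional clones, including those with few sequencing reads. Titrate theobromine and test related compounds. Check column hits for annealing to the beads to learn whether capture could have found them.
8. Try closing stems of different lengths and stabilities, which can improve repression considerably without improving affinity. Then test the best on your enzyme gene.

The experience behind this plan is narrow and may not carry over to your yeast or ligand. Measuring both arms' leaders together will show whether the extra work paid off.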